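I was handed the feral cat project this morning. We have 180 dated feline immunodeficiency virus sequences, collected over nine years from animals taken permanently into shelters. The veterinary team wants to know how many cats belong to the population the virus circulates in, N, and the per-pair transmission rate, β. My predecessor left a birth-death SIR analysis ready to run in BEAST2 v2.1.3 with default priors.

I should cross-check N and β with approximate Bayesian computation, simulating trees under proposed values and favoring those that a tree-shape kernel scores closest to our dated tree. Even when it converges, the inherited setup tends to give roughly five times too many hosts and a tenth of the true β. Kernel matching usually gets much nearer on both, though it does worse on removal and sampling rates, so I'll take those from BEAST2. Not every lab sees this pattern, so I'll first run both pipelines on lookalike alignments simulated with known parameters.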